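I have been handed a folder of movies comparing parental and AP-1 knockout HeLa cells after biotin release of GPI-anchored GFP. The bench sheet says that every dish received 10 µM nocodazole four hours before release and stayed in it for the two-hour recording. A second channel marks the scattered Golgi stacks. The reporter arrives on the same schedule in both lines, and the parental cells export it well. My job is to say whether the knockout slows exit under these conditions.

Can I trust the fluorescence decay? It misleads when cells lacking a sorting factor still have microtubules, because apparently unsorted tubules can then empty the Golgi and conceal the defect. These dishes were in nocodazole throughout, so that route was already closed, and the ordinary analysis will do. I will mask all stacks, fit F(t) = A·exp(−t/τ) + C from the peak, and compare knockout and parental τ across independent experiments. I will report the ratio as the effect on microtubule-independent export, which answers the question I was given.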